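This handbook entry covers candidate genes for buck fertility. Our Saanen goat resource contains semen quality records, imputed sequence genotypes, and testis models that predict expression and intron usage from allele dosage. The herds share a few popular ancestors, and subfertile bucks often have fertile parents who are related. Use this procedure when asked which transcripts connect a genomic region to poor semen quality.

1. Fit mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Additive coding alone loses about two thirds of a recessive signal at allele frequency 0.2. Require minor allele and tested homozygote frequencies above 0.5%, because sparse classes are unreliable.
2. Select the recessive coding with the smaller P value for each variant. Reverse 1/0/0 effects so that all refer to the alternate allele.
3. Where recessive peaks are stronger, supply the unthresholded recessive statistics to both S-PrediXcan and coloc.abf. This step matters most. Dosage models remain usable because an allele can change RNA additively while harming only homozygotes. Retain additive statistics where they fit better.
4. Apply Bonferroni correction separately to genes and intron clusters, require PP.H4 above 0.8 at genome-wide significant peaks, and look for inflation elsewhere. Selecting codings exaggerates significance, and supporting evidence is limited.
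5. Condition on the best colocalized variant to confirm that it explains the peak, and plot both phenotypes by genotype to verify inheritance.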